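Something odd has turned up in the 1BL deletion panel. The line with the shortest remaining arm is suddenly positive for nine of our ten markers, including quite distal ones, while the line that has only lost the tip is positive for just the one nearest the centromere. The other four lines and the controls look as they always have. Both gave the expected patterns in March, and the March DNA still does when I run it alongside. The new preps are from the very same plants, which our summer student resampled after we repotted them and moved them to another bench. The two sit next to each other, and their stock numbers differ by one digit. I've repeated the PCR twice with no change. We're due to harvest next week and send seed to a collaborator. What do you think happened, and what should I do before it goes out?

Those two lines were almost certainly swapped, either as tubes at resampling or as labels at repotting. Each shows the other's pattern, and a deletion line can't regain markers. Swapped labels would send your collaborator the wrong seed.

1. Give each pot a new, unique tag and resample both plants yourself.
2. Run the proximal marker and two distinguishing markers alongside the March DNA, student's preps, euploid and water.
3. If fresh samples match March, the tubes were swapped, so discard those preps. If still reversed, correct the pot labels and any records since repotting.
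4. Harvest each plant separately and genotype five or so seeds per packet before shipping.

If the leaves have dried off, use DNA from the grain, and hold those two packets until it confirms their identity.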